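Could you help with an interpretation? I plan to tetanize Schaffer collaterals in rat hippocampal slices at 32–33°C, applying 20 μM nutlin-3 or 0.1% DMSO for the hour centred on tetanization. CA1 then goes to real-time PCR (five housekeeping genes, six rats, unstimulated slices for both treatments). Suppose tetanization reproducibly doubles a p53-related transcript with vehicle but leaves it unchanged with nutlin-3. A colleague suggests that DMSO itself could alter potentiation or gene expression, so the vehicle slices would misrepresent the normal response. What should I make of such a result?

Nutlin-3 occupies the p53-binding pocket of MDM2, allowing p53 to escape degradation. It dissolves poorly in water, so it is delivered in DMSO. With solvent matched at 0.1%, all four of your conditions share the same exposure, and each tetanized sample is compared with an unstimulated one from the same treatment. Any DMSO shift in baseline expression therefore drops out of the fold change.

For your colleague's concern to matter, DMSO would have to create or substantially reshape the response to tetanization. It can affect excitability and transcription, particularly at concentrations approaching 1% or over long exposures. However, 0.1%, about 14 mM, is a routine vehicle level at which hippocampal slices potentiate well, and an hour of it is very unlikely to manufacture a tetanus-dependent doubling. Nor can a solvent present in both arms explain why the doubling appears in only one. I would accept the vehicle slices as your reference.

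The result would mean that tetanization raises this transcript in CA1 and that nutlin-3 prevents that rise, consistent with the MDM2–p53 pathway regulating its response to activity. Your unstimulated slices will tell you how to describe the effect. If nutlin-3 leaves the resting level alone, it has blocked induction. If it has already raised that level about twofold, it may instead have occluded the response by leaving little room for more.

For the analysis, normalise to the geometric mean of the stable housekeeping genes and test the treatment-by-tetanization interaction on ΔCt values, with rat as the unit of replication. You would expect tetanization to lower ΔCt by about one cycle with vehicle and by about zero with nutlin-3. If that difference holds across your six rats, you can report that nutlin-3 prevents the tetanization-induced increase.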